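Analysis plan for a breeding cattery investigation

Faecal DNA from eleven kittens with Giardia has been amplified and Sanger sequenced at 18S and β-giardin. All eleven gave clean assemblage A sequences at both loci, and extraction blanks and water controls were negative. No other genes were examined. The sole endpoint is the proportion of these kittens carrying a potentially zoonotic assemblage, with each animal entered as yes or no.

Classification will use the existing sequences. Further assays are needed when these two loci show only host-adapted types, because both can miss B in a mixture and produce a false "no". Here every kitten already shows A, and two concordant loci establish its presence. An unseen second assemblage could not alter any entry, so no additional PCR is planned. We will enter "yes" for all eleven and report that proportion as carriage of potentially zoonotic Giardia, without inferring transmission to people.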